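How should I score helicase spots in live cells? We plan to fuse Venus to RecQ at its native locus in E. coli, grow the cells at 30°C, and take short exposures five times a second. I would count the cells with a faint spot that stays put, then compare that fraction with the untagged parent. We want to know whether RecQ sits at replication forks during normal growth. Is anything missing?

Add a strain that makes Venus alone, and use it as your baseline. Build it by deleting the recQ coding sequence from your fusion while keeping the transcription and translation signals.

The untagged parent only measures autofluorescence. In growing E. coli, unfused Venus driven by the recG or rep promoter produces seemingly immobile, fork-like spots in about 30% of cells, against under 1% without Venus. That figure may not carry over to recQ, and results differ between labs, so measure it on your microscope.

Image the parent, the fusion and the Venus-only strain with identical settings, and score them blind in at least three experiments. Confirm that the two Venus strains are about equally bright, because a mismatch can hide or mimic binding. To test dependence on replication, also image washed stationary-phase fusion cells kept in salts.

Conclude that RecQ binds forks only if growing fusion cells beat both Venus alone and the non-growing cells by more than replicate variation. If they do not beat Venus alone, report binding as undetected, without calling RecQ absent.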